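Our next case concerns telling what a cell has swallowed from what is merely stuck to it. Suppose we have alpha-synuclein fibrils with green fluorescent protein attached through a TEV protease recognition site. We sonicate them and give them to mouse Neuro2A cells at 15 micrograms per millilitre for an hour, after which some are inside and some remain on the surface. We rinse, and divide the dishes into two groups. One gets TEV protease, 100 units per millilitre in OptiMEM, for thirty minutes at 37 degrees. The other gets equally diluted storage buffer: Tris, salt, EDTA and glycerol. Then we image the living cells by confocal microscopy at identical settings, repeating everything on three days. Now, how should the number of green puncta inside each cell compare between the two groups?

Let's draw a cell with green fibrils on both sides of its membrane. TEV protease can't cross an intact membrane, so it releases GFP from exposed fibrils, and that GFP disperses into the medium. Fibrils already swallowed keep their label.

Could the protease injure the cells? To change our count, it would have to make many of them leak or detach within thirty minutes. TEV recognises a narrow sequence and is well tolerated by mammalian cells, so that is unlikely. Uptake also largely precedes treatment, and both groups receive the same diluted EDTA and glycerol.

We should also remember that endocytosis continues at 37 degrees. Control cells can swallow more green surface fibrils while treated cells are losing that label, and a little protease may enter with the fluid. This could lower the treated count somewhat. A large gap would require substantial late uptake before degradation, or cleavage in already loaded compartments, but cutting reduces the label only gradually, and acidifying endosomes suit TEV poorly.

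We therefore expect about the same number of internal puncta in both groups, perhaps slightly fewer with TEV. The obvious change will be loss of fluorescence at the surface, so we should use confocal stacks to keep surface puncta out of the internal count.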